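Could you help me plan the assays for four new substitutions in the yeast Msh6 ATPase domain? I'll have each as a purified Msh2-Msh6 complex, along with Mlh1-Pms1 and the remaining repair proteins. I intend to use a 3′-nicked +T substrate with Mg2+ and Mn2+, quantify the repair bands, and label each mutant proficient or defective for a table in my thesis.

Repair bands arise after Msh2-Msh6 activates Mlh1-Pms1 to nick DNA, and a mutant's ability to do that can depend on salt. S1036P looks normal at 100 mM KCl but shows defective activation and repair at 140 mM, which wild type tolerates. Whether any other mutant does this remains open. Assay your four alongside wild type for repair and direct nicking at both concentrations, counting KCl from the protein stocks. Enter a mutant-only drop at 140 mM as salt-sensitive. Reserve "proficient" for mutants matching wild type everywhere, and give the concentrations in your table.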